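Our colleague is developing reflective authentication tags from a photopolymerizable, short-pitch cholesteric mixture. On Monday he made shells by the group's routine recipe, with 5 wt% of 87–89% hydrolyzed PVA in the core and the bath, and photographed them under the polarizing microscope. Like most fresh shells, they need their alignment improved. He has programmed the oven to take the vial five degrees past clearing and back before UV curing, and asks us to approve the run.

This run should not go ahead. With that stabilizer, expect shells to tolerate the warming and then break within seconds of reentering the cholesteric phase. Even survivors would make poor tags, since cooling from the isotropic liquid leaves randomly oriented helices that realign very slowly.

For uniform reflection, he should measure the clearing onset, anneal the existing batch well below it, and cure once the color is even. The margin matters because his PVA lets focal conic domains appear in the last few kelvin before clearing.

If some later process makes clearing unavoidable, he needs a new batch with 5 wt% of 98–99+% hydrolyzed PVA in core and bath, dissolved at about 90–95 °C. These grades preserve the shells and suppress most or all of the focal conics, though they cannot restore the optics.

Support for this is qualitative and limited to one family of mixtures. He should therefore cycle an aliquot, nearing the transition at about 0.3 K/min, film from before cooling starts, and compare intact counts before and after.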